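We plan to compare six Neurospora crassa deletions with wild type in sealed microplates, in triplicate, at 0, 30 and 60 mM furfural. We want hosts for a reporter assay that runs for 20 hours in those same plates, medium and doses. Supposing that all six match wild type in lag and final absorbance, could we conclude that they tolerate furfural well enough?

Evaporation is the usual worry with furfural, but your plates are sealed. What catches my eye is that you would clear strains on a negative result from a single format. That misleads when the verdict is carried over to growth that the assay never observed. A Neurospora deletion can look normal by optical density yet be clearly furfural-sensitive on agar, for unknown reasons, so a general screen needs both.

You are carrying nothing over, because your hosts will only ever face the conditions of the test. So yes, you could accept all six for this assay. Subtract blanks and starting absorbance, compare lag and endpoint inhibition separately against the spread of wild-type replicates, and go ahead on the microplate results.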